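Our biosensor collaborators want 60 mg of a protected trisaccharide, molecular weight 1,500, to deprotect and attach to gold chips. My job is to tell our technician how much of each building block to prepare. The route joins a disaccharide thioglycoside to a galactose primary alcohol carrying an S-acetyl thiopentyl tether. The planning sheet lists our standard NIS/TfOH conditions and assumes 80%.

These quantities hinge on the coupling yield, and I cannot trust 80%. The tether is a thioester, which probably competes for sulfur-seeking promoters. Adding promoter to both partners could give next to nothing, so making extra material is no remedy.

I will specify activating the donor alone, at 0.1 M in dry dichloromethane over sieves at −78 °C, with 3 equivalents of AgOTf followed by exactly 1.0 of p-TolSCl. The acceptor, 0.9 equivalent, goes in only after TLC shows the donor consumed. We then warm to −20 °C over an hour and quench with diisopropylethylamine once the acceptor is used up.

That order can deliver about 70%, but precedent is slim, so I will budget 50%. Acceptor needed equals target mass divided by the product of molecular weight and fractional yield: 60/(1,500 × 0.50) = 0.080 mmol. Donor needed is 0.080/0.9, or 0.089 mmol.

I will request those amounts plus enough for a pilot, verify its product by mass and S-acetyl NMR signals, and recalculate from its isolated yield.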